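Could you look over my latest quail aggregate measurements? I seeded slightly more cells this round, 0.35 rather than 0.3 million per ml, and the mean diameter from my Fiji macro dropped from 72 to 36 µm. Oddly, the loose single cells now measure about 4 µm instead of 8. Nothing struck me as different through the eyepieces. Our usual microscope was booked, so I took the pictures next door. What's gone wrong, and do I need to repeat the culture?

This is almost certainly an image calibration error, and you shouldn't need to repeat the culture. Both aggregates and single cells have halved exactly, which a small rise in seeding density wouldn't cause. The microscope next door probably covers twice as many micrometres per pixel, through a different camera, adapter or 2 × 2 binning, while your macro applies the usual scale. None of those would show through the eyepieces.

Photograph a stage micrometer next door with the same objective and camera settings. A haemocytometer also works, as the smallest central squares on an improved Neubauer are 50 µm across. Draw a line over a known distance in Fiji, enter it under Analyze, Set Scale, and rerun your original images. Check that a hard-coded scale in the macro or an old Global setting doesn't override it.

Single cells should return to about 8 µm and aggregates to about 72 µm. Rerunning is better than doubling the results, because your size filter may have dropped small aggregates. If the two microscopes turn out to have the same scale, check whether the images were resized on export.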